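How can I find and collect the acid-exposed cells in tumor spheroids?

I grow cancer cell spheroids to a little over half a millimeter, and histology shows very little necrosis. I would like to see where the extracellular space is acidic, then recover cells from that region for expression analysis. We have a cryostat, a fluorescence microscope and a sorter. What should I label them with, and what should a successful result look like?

Best answer: Use fluorescent pH-low insertion peptide (pHLIP), and expect the core to be much brighter than the rim. You might predict that a membrane-binding peptide would fade toward the center. Over a day, however, acid-dependent retention outweighs limited penetration, probably because inserted peptide stays put and accumulates.

1. Choose spheroids of roughly 500 µm or more with minimal necrosis, which can interfere with labeling.
2. Incubate them intact with 2 µM fluorescent pHLIP variant 3 for 24 hours. Treat parallel spheroids with K-pHLIP, a control that cannot undergo acid-driven insertion.
3. Wash, fix in 4% paraformaldehyde, and cut 5 µm cryosections through the equator, since other planes can miss the core.
4. Subtract background and plot intensity against depth in 20 µm bins.
5. Locate three zones. The outer 50 µm should be moderately bright with both peptides, suggesting adsorption. A trough follows at roughly 50-100 µm. Beyond it, the region where pHLIP rises and the control does not is your acidic compartment.
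6. If the dyes differ, a reasonable correction is S(d) = P(d) − K(d) × P(rim)/K(rim), where P and K are probe and control intensities and d is depth.
7. For collection, label fresh spheroids with both peptides carrying distinct dyes, dissociate, and compensate for spectral overlap. Sort pHLIP-positive, control-negative cells and compare them with pHLIP-negative cells. A gate on pHLIP alone would admit rim cells.

Enrichment of oxidative phosphorylation and fatty acid metabolism transcripts gives indirect support for acid exposure. If your cores are dim, vary incubation time and spheroid size to separate poor delivery from weak acidification.

The evidence comes from one colorectal cancer line, so confirm the zones in yours. Short incubations, other variants, and small or necrotic spheroids may behave differently. Numerical pH values require independent calibration.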